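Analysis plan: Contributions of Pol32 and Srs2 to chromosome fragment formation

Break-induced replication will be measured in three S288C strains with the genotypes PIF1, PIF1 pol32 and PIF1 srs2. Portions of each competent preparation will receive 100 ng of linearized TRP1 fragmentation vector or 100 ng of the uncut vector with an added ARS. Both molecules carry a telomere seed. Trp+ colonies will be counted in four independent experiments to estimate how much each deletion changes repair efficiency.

The uncut vector will serve as the transformation control. A circle bearing a telomere seed becomes a concern in pif1-m2 cells, where it can fail to give colonies and a seed-free plasmid is needed instead. All three strains here carry normal PIF1, and this kind of circle transforms wild-type, pol32 and srs2 cells, so the standard normalization applies.

Each colony count will be divided by the fraction of the transformation plated. Repair efficiency will be the corrected linear-vector count divided by the corrected circular-vector count from the same preparation. This accounts for differences in competence between batches of cells.

Raw control counts will be inspected as a routine quality check before ratios are taken. A preparation whose control fails will be repeated after competence and selection have been checked.

Each mutant's efficiency will then be divided by the wild-type efficiency from the same experiment. We will report all four relative values for each mutant, with their mean and spread. The same control plasmid will be used throughout so that the values are directly comparable.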